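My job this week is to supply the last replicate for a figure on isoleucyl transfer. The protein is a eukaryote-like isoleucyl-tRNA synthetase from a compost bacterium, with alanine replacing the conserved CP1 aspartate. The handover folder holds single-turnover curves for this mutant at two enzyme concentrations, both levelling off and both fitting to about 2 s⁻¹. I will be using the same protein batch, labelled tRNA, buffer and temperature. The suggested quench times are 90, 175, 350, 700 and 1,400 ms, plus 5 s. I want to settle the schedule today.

What matters first is where the expected rate came from. Schedules for this kind of mutant can go wrong when they are borrowed from the wild type, because replacing the editing aspartate can slow transfer at the distant synthetic site. Here, 2 s⁻¹ was measured on the mutant itself, in single turnover and under my conditions. Whatever the substitution does is already in that number. Lowering it further would only push my samples too late, and a range-finding shot would add nothing.

I will therefore plan in the ordinary way. The half-life is 0.693/2, or roughly 350 ms. The suggested times sit at a quarter, a half, one, two and four half-lives, and 5 s is comfortably on the plateau. The agreement between enzyme concentrations already shows that binding is not limiting.

I will preform the adenylate, mix it with limiting tRNA, and collect those six samples along with a blank. Then I will fit y = y₀ + A(1 − exp(−kt)) and add the fitted k to the other replicates. The schedule stays as it is.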